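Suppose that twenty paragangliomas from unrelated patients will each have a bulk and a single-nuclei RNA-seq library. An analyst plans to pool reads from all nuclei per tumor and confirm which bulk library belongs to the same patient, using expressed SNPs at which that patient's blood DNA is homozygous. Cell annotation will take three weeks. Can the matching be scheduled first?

A pool of recovered nuclei is standing in for intact tissue, and recovery can change a mixture's proportions. This matters when the components differ in the property being compared. In expression subtyping they do, and normal cells can drag a tumor toward the wrong group. Neoplastic-only profiles are the default there, checked against matched bulk because experience varies among labs.

Here, however, the property is inherited genotype. Tumor, stromal and immune cells carry the same allele at these homozygous sites. The pool's expression may well be skewed, but no change in cell proportions can give it another patient's alleles.

The matching can go first. Pool all the reads, call alleles at well-covered sites, and pair the libraries by concordance.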